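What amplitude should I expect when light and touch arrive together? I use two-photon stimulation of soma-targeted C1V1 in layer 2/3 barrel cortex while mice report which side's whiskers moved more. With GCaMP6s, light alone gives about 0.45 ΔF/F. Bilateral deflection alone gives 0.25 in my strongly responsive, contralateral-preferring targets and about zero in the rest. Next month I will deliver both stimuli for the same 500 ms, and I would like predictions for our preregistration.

Expect about 0.70 ΔF/F in your strongly driven cells and 0.35 in the rest.

Touch recruits inhibition, but the net loss is selective. Well-driven, contralateral-preferring neurons reach roughly light plus touch, so use 0.45 + 0.25 with no discount. Untuned and ipsilateral-preferring neurons lose around 0.1, giving 0.45 + 0 − 0.1, which is below light alone. Discounting everyone would underestimate your best cells, and plain addition would overestimate the others.

The 0.1 rests on limited evidence, so check each class with interleaved light, touch, combined and blank trials.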